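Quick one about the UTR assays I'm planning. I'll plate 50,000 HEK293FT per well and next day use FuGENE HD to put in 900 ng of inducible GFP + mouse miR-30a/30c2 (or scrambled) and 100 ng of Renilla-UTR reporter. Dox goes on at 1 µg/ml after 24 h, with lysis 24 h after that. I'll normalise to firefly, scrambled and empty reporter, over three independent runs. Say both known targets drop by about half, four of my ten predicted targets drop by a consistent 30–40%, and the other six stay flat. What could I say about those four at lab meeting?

A UTR reporter assay relies on the host cell processing the microRNA, loading it into Argonaute and having room for additional repression. Mouse sequences in human cells pose little difficulty here, because mature miR-30a and miR-30c are conserved and the machinery is shared. HEK293FT cells have some endogenous miR-30, but the halving of both known targets shows that induction works and leaves a useful range. Against that benchmark, a consistent 30–40% decrease is a credible effect.

The assay also assumes that over-expression leaves other regulation largely intact. A large plasmid dose could compete for Exportin-5, Dicer or Argonaute, and a scrambled insert might not impose the same load. However, displacing endogenous microRNAs would mainly relieve repression and raise reporter output. To explain these results, it would have to lower four particular UTR reporters indirectly, by about a third within 24 hours, while sparing six others. That is much less likely than repression through their predicted sites. General effects on expression are also largely removed by the firefly and empty-reporter normalisations.

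The remaining assumption concerns how well a reporter represents the native transcript. Here each UTR is outside its usual context and faces abundant microRNA, so responsiveness need not imply equally strong regulation in mouse tissue. This limits the scope of the claim without undermining the measurement.

At lab meeting, it would be fair to say that four of ten predicted UTRs were reproducibly repressed by 30–40% on miR-30a/30c2 expression in HEK293FT cells, compared with about 50% for known targets, making them reporter-supported and probably direct miR-30 targets. Mutating the seed matches and showing loss of repression would establish directness, while measuring endogenous mRNA or protein after miR-30 inhibition in relevant mouse cells would test physiological regulation. The other six can be described as unresponsive under these conditions.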